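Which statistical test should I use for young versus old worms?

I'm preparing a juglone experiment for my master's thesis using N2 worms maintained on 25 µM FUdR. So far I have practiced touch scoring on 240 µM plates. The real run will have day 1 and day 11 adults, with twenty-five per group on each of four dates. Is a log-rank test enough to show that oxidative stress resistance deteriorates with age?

A log-rank test on young versus old is the standard choice, but it cannot reveal a peak lying between your two groups. Juglone survival can start low, crest around day 3 and still exceed the day 1 level on day 12. You could get a convincing P value favoring old worms while missing their deterioration.

Keep your replication, but test days 1, 3, 5, 8 and 12 side by side on freshly poured plates. Note the hours since the last molt, since resistance can already be higher on day 2. Plot median survival against age and report the drop from the highest point. The reversal rests on one lab's work and others report mixed trends, so only simplify to day 3 versus old if your own pilot peaks there.

Also run 2–4 mM paraquat, scored daily, and 37°C heat, which requires no uptake. If only juglone puts day 1 last, repeat it and call it assay-specific. Young worms might swallow more juglone, but that hasn't been tested, and some early gains in resistance reflect real defenses.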